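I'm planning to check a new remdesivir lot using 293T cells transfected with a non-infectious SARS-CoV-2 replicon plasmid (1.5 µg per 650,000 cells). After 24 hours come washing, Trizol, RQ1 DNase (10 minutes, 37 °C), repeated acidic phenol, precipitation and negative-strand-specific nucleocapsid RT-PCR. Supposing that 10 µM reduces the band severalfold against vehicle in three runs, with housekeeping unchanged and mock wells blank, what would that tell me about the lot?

Let's start with what makes a band: any nucleocapsid template that reaches the PCR. We want negative strands made by the viral polymerase, but we have also added a lot of plasmid, and PCR on DNA ignores strand specificity. Ten minutes of DNase may leave some, although repeated acidic phenol removes more. Mock wells cannot test this because they contain no plasmid. Abundant positive-strand transcript could also be misprimed during reverse transcription.

Now let's imagine the lot is dead. Both arms received the same plasmid, so carryover and host-made transcript would give similar bands. To fake our result, that background would have to fall severalfold in the treated wells in all three runs. Remdesivir has no obvious way to do that short of substantial toxicity, which unchanged housekeeping argues against. A constant background would instead shrink the apparent inhibition, and a minus-RT reaction would show how much of the residual band is DNA.

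So we can conclude that the lot contains active drug that inhibits replicon RNA synthesis at 10 µM. That dose is probably well above the half-maximal concentration, so a partly degraded lot could also pass. To claim full potency, we would need a dilution series alongside a trusted lot.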